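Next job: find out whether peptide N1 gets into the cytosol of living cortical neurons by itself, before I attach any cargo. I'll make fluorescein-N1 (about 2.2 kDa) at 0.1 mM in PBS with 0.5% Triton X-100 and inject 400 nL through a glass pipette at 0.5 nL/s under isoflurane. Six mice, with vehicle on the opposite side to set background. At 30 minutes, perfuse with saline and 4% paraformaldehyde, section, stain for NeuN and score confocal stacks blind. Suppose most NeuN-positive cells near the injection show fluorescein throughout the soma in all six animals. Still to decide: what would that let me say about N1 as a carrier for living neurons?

Let's put the contents of the pipette side by side. Triton at 0.5% is about 8 mM, roughly thirty times its critical micelle concentration and several times the level commonly used to permeabilise cells for staining. In 400 nL we deliver about 3 nmol of detergent and 40 pmol of peptide, or eighty detergent molecules per N1.

Could the tissue dilute or soak it up in time? The injection takes 800 seconds, so cells near the tip see fresh detergent for 13 minutes, while permeabilisation takes seconds to minutes. With an extracellular fraction of about 20%, our volume spreads through roughly 2 µL of cortex, containing on the order of 100 nmol of lipid. Membranes become leaky at roughly one detergent per three to ten lipids, so we have enough for 10 to 30 nmol of lipid. The Triton does run out, but only after it could have damaged a region a few hundred micrometres in radius, which is exactly where we are scoring. A 2.2 kDa peptide would readily enter those cells.

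Our controls don't separate this from real uptake. The vehicle side suffers the same damage but has no fluorescein to reveal it, and NeuN can still stain neurons that were permeabilised or killed half an hour earlier. Fixation can also redistribute surface-bound or endosomal peptide, although that is secondary to the detergent here.

So even six out of six would only show that N1 reaches neuronal somata in the presence of Triton. We'd expect much the same from a non-penetrating peptide, and could conclude nothing about N1 as a carrier. We should repeat in detergent-free PBS or artificial CSF, co-inject a spectrally distinct impermeant dye such as propidium iodide, and compare with a similarly sized non-penetrating fluorescein peptide. Diffuse cytosolic N1 in dye-excluding neurons, ideally imaged live, would support unaided entry.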